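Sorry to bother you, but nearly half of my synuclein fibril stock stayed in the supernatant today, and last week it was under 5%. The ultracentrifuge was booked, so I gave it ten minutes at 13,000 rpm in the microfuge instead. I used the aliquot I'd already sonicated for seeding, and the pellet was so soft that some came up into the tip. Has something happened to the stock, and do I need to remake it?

Your stock is almost certainly fine, and I wouldn't remake it. Sonication breaks fibrils into short pieces, often around 50 to 100 nm, which sediment slowly. A microfuge at 13,000 rpm gives only about 16,000g, so ten minutes will leave many of them suspended. The soft pellet fits that too, and whatever came up into the tip raised your supernatant reading further. Today's number simply can't be compared with last week's.

If the aliquot is for seeding, recombine the pellet and supernatant, mix well and carry on. The supernatant contains the shortest fragments, which are excellent seeds, so you don't want to spin them out or throw them away. If you've already discarded some, remeasure the concentration or sonicate a fresh aliquot.

If you need a figure for the soluble fraction, repeat the check when the ultracentrifuge is free:

1. Take an unsonicated aliquot, mixing gently first because fibrils settle.
2. Use last week's volume, temperature and spin settings. A typical choice is 100,000g for 30 minutes at about 20 °C. Sonicated material may need an hour or more and can still leave a little extra behind.
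3. Mark the outer side of the tube so you know where the pellet is, and promptly take only the top half of the supernatant from the opposite side.
4. Compare it with an unspun sample using the same assay as before. For A280, dissociate both in guanidine first, since fibrils scatter light and inflate the reading.

If you can't wait, spin an unsonicated aliquot at full microfuge speed for 30 to 60 minutes. A low supernatant reading settles it, although a high one would be inconclusive.

I'd only suspect the stock if unsonicated material stays well above 5% under the original conditions. In that case, check how it was stored, because synuclein fibrils can dissociate on ice or at 4 °C. Keep working aliquots at room temperature and single-use aliquots at −80 °C.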